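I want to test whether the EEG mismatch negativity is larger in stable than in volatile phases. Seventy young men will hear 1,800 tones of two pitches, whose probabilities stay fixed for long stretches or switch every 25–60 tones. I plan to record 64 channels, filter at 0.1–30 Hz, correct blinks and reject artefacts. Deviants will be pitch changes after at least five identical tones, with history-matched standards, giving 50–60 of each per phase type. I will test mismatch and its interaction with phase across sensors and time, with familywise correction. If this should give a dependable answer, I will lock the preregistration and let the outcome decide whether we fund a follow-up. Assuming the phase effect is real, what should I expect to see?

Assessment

The phase effect is a difference between two differences, so it carries the noise of four averages. If single-trial noise is roughly 10 µV, plausible with the slow activity that a 0.1 Hz cutoff retains, fifty usable trials leave about 1.4 µV per average. Combining four doubles that to 2.8 µV per person, and seventy people bring the standard error to about 0.34 µV, before any true individual variation.

The overall mismatch pools both phases and has half that error, so a 2 µV response would give a t value near twelve. A phase modulation of a quarter of that response gives only about 1.5, and even a half gives about three. Familywise correction over sensors and time can demand a peak near four. These amplitudes are assumptions, but the gap is substantial.

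Could the trial definition make the modulation unusually large? I suspect the reverse. History matching properly removes the confound of different preceding runs, but requiring five identical tones selects locally stable moments even within volatile phases. To the extent that expectations follow recent tones, the phases become more alike, while most of the 1,800 tones go unused. Blinks worry me much less, since they are corrected, and losing a tenth of the trials raises the error by only about five percent.

I would expect a clear frontocentral mismatch negativity at around 150–200 ms, perhaps visibly larger in stable phases, with an interaction that more likely than not fails correction even though it is real. I am very confident of the main effect and moderately confident of that miss. Before locking the preregistration, make the primary test a directional contrast in one predefined frontocentral region and time window, and use pilot noise estimates to set the trial count for the smallest effect worth pursuing. As the design stands, a nonsignificant interaction would be poor grounds for refusing the follow-up.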